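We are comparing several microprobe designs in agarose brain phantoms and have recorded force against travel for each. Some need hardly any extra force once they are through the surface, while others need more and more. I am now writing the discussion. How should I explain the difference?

Image the cracks and test friction before offering an explanation. Film insertions using DiI, which stains fractured gel, and repeat with lubricated probes, filming those too. In shallow insertions, slender, sharp tips generally split agarose straight ahead at roughly level force. Thick or blunt ones can generate cones and compact it, raising the slope by tens of times or more. Yet friction can also produce a severalfold rise, so curves alone cannot separate the causes. Experience is mixed across labs, so verify which applies to each of your designs.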